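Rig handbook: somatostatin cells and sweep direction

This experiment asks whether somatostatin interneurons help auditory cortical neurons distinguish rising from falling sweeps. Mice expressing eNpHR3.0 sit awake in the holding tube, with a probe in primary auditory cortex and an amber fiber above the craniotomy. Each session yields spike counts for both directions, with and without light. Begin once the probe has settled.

1. Record spontaneous and sound-evoked activity before illuminating, because this reference cannot be recovered later.
2. Increase brief pulses from dim while watching spikes, since brightness does not tell you suppression strength.
3. Lock the dial when spontaneous firing first clearly rises. Stronger silencing, even during setup, can abolish responses and cause irreversible bursting, spoiling control trials too.
4. Recheck unlit rates, burstiness, and responses after calibration and at the end. The hazard is unquantified and labs report differing outcomes, so verify each mouse. Persistent changes make a null inconclusive.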